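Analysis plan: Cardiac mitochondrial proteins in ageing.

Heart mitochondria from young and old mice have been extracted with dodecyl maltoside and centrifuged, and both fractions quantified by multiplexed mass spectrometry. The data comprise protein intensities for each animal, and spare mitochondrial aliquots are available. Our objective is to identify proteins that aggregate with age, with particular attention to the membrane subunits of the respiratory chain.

Pellet enrichment alone will be reported as reduced extractability, because membrane subunits can sediment in easily dispersed material. We will extract the spare aliquots, sonicate half of each in detergent before centrifugation, and spin both halves identically. After scaling intensities to whole fractions, we will calculate pellet/(pellet + supernatant). The power must extract VDAC and SOD2 while leaving a known aggregate insoluble. Age-related excesses that persist will support aggregation, and those released will be labelled sonication-sensitive. Prior evidence covers few proteins, so each will be judged by its own paired measurements.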